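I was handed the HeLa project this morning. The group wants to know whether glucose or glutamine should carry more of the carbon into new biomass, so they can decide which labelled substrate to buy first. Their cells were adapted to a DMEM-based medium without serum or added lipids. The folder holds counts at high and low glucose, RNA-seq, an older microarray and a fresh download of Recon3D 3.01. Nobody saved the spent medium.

My carbon budget is useless unless all the carbon comes from the medium. I'll close sinks, demands and every uptake except the ingredients and oxygen, keeping secretion as supplied. That will stop growth, because this version cannot make Rtotal, Rtotal2 or Rtotal3, the stand-in acyl groups its phospholipids need. Reopening the triglyceride sink would be tempting, but it would slip imaginary carbon into the very budget I'm calculating.

So the repair comes first. I'll write a reversible cytosolic reaction taking one stearoyl-CoA, one palmitoyl-CoA, one oleoyl-CoA and one octadecadienoyl-CoA to four Rtotal-CoA, then link Rtotal-CoA reversibly, one to one, with Rtotal2-CoA and with Rtotal3-CoA. The even split is a guess. If anyone has a fatty acid profile, I'll use it and keep CoA balanced.

Can each donor actually be made? Temporary demands will tell me, and one failure would stall the pool. I mustn't pick linoleate as the diene, since human cells can't build it. Next I want to see phospholipid production and growth, and no ATP or carbon output once I turn off every uptake.

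Without spent medium, I only have concentration divided by culture time for uptake limits, which may make growth too sensitive to glucose. Expression caps can temper that. A stray zero could kill growth, so I'll replace zeros with the RNA-seq median times the gene's array intensity over the array median, giving unmatched genes the observed maximum. I'll add up isoenzymes, take the lowest subunit, and bound each permitted direction at α times that score. Reactions without genes stay untouched. Starting where α limits nothing, I'll lower it until the two media match the pattern in the counts. That is only a fit, so I'll request an independent culture to test it.

Then I can compare carbon contributions. I'll label them provisional, since the approach has little experimental backing and the patch doesn't establish that lipid fluxes are right.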